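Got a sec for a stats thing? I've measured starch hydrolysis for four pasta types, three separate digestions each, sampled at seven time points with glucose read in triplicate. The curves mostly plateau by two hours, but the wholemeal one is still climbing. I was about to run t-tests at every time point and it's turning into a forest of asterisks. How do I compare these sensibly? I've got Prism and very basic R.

Fit a curve to each digestion and compare the fitted values instead of the time points. Average the glucose triplicates first, since they only measure assay precision, leaving n = 3 per pasta. Convert to percent starch hydrolysed, remembering the 0.9 factor for glucose to starch.

In Prism, fit "One-phase association" to each of the twelve curves separately, fixing Y0 at zero if you've subtracted the baseline. That gives you a rate constant and a plateau. Also calculate each area under the curve over the same interval, say 0 to 120 minutes. Put those in Column tables and run one-way ANOVA with Tukey's test. If each run included all four pastas, treat run as a matched factor.

I'd make area the main outcome, because wholemeal hasn't levelled off and its plateau and rate will be poorly determined. If their confidence intervals are huge, report its area and percent hydrolysed at 120 minutes, and extend sampling to four or six hours next time.

If you need to know when the curves diverge, use two-way repeated measures ANOVA with the Geisser-Greenhouse correction and adjusted comparisons. You don't need R for either approach. Plot means with SD and report differences with 95% confidence intervals, since three digestions can easily miss a modest effect.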